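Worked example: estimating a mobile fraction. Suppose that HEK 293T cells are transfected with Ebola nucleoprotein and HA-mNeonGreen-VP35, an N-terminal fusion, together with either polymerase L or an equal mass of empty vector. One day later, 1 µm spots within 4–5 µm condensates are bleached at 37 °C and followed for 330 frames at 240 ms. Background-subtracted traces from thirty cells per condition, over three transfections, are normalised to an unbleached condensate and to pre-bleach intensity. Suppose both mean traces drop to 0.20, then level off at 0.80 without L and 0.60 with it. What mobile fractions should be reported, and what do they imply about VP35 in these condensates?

A tagged VP35 molecule in the bleached spot can either exchange with fluorescent neighbours or remain held for the roughly 79 seconds of recording. The mobile fraction is the recovered signal divided by the signal lost, so the residual 0.20 must be subtracted from both the plateau and the pre-bleach value.

One concern is that a departing molecule might be replaced by another bleached one, because the condensate holds a finite pool. A 1 µm spot occupies roughly 1% of a 4–5 µm sphere, or 6–9% if the beam bleaches a column through it. Even without replenishment from the cytoplasm, this would lower the plateau by only several hundredths. That could slightly understate both fractions, but cannot explain a gap of 0.20 between similarly sized condensates. Fading during imaging is corrected by the unbleached reference.

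A molecule could also be bound for several minutes and be counted as immobile although it eventually leaves. Both traces level off, so the rapidly exchanging pool has been captured, and slower exchange only limits the meaning of immobile to this timescale. The cells remain at 37 °C during a short recording, giving little reason for the condensates to change state. The fluorescent tag might influence absolute mobility, but it is the same in both conditions.

The mobile fractions to report are (0.80 − 0.20)/(1 − 0.20) = 0.75 without L and (0.60 − 0.20)/(1 − 0.20) = 0.50 with L. Most tagged VP35 exchanges readily in condensates formed with nucleoprotein alone, and co-expressing L doubles the pool that is immobile over about 80 seconds, from 25% to 50%. This fits L retaining some VP35 in longer-lived complexes or networks while half remains mobile. The plateaus alone do not establish direct binding, a change in diffusion rate or solidification of the whole condensate.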